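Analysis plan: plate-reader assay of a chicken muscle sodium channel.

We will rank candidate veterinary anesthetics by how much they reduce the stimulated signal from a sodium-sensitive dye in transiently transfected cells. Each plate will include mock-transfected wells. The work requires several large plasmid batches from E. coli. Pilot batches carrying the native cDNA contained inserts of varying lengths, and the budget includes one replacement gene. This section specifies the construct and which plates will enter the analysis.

The replacement will encode the identical protein with the lowest practical nucleotide identity to the chicken gene, calculated as shared bases over coding length. We will not rely on a supplier's expression optimization, since unstable channel genes can still rearrange afterward and leave wells without functional channels. We will select the least similar synonymous codons, eliminate repeats and promoter-like motifs, and require synthesis exactly as submitted. This strategy is not widely tested, so plates will be analyzed only if their plasmid batch was fully sequenced and remained intact on regrowth.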